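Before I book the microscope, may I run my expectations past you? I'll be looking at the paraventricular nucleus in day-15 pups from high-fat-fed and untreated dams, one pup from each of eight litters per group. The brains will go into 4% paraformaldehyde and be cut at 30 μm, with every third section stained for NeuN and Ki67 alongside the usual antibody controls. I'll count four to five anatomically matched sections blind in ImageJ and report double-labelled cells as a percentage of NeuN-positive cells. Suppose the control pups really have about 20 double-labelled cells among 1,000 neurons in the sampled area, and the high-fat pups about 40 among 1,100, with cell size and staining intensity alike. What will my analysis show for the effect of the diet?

The stated counts give 20 in 1,000, or 2.0%, for controls and 40 in 1,100, or about 3.6%, for high-fat pups. The question is whether the method would distort that contrast.

The denominator could matter because diet changes the total number of neurons as well as the number double-labelled. Here, however, the total rises by only 10% while the double-labelled count doubles. This trims a twofold difference to about 1.8-fold, and the total would itself have to double to erase it.

NeuN counting is best established in mature brain regions such as cortex, and it relies on neurons staining clearly and their nuclei being separable. The young paraventricular nucleus is densely packed, and some hypothalamic neurons stain weakly for NeuN. In a 30 μm section, a dividing glial nucleus could also overlie a neuron, so overlap should be judged in individual optical planes. With cell size and staining intensity alike, and sections anatomically matched, detection should be similar in both groups. Reversing the contrast would require a large group-specific error that nothing here suggests.

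Ki67 was developed as a marker of cycling cells, whereas NeuN generally marks neurons that have left the cycle. Double labelling would therefore normally be rare and is not a cumulative record of neurons born during gestation. Since these cells are taken to be present, this limits their interpretation without changing the count.

The analysis should show an increase with the high-fat diet, from about 2.0% to about 3.6%, which is 1.6 percentage points or roughly 1.8-fold. Statistical significance will depend on variation among the eight litters per group. Reporting both raw counts alongside the percentage will make clear that the increase comes from more NeuN and Ki67 double-labelled cells.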